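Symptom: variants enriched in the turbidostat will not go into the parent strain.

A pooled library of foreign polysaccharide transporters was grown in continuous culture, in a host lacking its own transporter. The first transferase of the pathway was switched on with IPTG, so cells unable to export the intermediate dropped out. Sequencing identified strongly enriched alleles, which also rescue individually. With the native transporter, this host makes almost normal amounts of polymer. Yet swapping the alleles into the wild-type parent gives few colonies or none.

Likely cause: The alleles may be too weak for natively controlled pathway entry. Enrichment, like growth on a plate, shows only that they suffice under IPTG control. The host's almost normal output reflects an efficient transporter and does not show that both backgrounds demand similar activity for survival.

Remedy: Separate strain construction from the growth test. Give the parent an inducible spare of its own transporter, leaving the transferase alone. While inducing the spare, install each polymer-producing allele at the transporter locus behind the resident promoter and ribosome-binding site. Spot dilutions with and without inducer, using native and unmutated foreign transporters as controls. Compare colony sizes and uninduced-to-induced count ratios. A collapse without inducer means the allele cannot carry the native load. Where growth holds, delete the spare to rule out leakage and recheck polymer.

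Low polymer per cell mass and misshapen cells are useful warnings, but plate every candidate regardless of read count. A majority may fail, and no dependable conversion rate exists. Keep enrichment and native-background growth in separate columns.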